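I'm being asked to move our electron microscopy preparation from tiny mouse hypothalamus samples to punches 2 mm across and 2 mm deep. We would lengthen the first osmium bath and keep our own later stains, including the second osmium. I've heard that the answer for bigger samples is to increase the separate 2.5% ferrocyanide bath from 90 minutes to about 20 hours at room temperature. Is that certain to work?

It's a well-founded choice, but not a certainty within our homemade sequence. Followed by more osmium, 17–22 hours can evenly stain 2 mm brain where 90 minutes can leave gradients. Longer isn't always better, since ferrocyanide extracts osmium from the surface inward and extreme exposures can disintegrate tissue.

I'll either adopt a validated protocol whole or test ours. Testing means fully processing spare punches at several ferrocyanide times between 1.5 and 24 hours, then comparing outer and central membranes by electron microscopy. Twenty hours will be my first candidate, and I'll keep it if both regions stain well.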